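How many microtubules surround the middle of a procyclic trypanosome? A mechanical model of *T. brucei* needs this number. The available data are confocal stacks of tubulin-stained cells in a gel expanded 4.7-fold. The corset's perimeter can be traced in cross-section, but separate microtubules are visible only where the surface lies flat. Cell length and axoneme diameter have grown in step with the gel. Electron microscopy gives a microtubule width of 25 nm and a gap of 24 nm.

The count follows from how the stripes arise.

1. Neighbouring centres are separated by one microtubule plus one gap, so the native period d is about 50 nm.

2. Expansion multiplies this by a local factor f, giving an image period p = fd. For evenly spaced microtubules crossing the section at right angles, an expanded perimeter C holds N = C/p of them.

3. Substituting the gel factor for f gives p = 235 nm. Yet structures probably expand according to their composition, and neither cell length nor a round axoneme fixes f for the corset. Its period is actually about 300 nm, implying f near 6. Since 300/235 is about 1.28, the substitution inflates N by nearly 30%. Measuring p is therefore the step that matters most.

4. Overlapping layers mix their patterns, so take about ten flat mid-body patches near the coverslip and average only the planes of the nearest layer.

5. Stripes of period p produce Fourier power at frequency 1/p, perpendicular to their direction. Because f is unknown, transform each patch and inspect 0.8–2 times the predicted period, about 190–470 nm. Record the dominant band's limits.

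6. If that band represents the microtubules, inverting it alone must reproduce them, and inverting everything else must largely omit them. Check both.

7. Centre the automated window on the measured mean and include the patch variation. Expect a centre near 3.3 cycles/µm and periods of roughly 240–380 nm.

8. Calculate N = C/p for each cell, keeping both lengths in expanded units. A 30 µm perimeter, for example, would hold 100 microtubules at 300 nm, whereas 235 nm would suggest 128.

9. State p/d alongside the gel factor. Shrinkage in electron microscopy could inflate this ratio, but cannot affect N, which no longer depends on d.

Support for 300 nm is limited to one protocol, so use your measured p. Tight bundles such as the microtubule quartet remain unresolved, making N an estimate.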